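An ingredient supplied in great excess can alter the reaction that it merely accompanies. In plant sections, a salty buffer that suits one family of cell-wall antibodies can leave others staining faintly, probably by weakening their grip. The target then seems scarce. Staining known positive tissue at both high and low salt is the way to separate buffer from biology.

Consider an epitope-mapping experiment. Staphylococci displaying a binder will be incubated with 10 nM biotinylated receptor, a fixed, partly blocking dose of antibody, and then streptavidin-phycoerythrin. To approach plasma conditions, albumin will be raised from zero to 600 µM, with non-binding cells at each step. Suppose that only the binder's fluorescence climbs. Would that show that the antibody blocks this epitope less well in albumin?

Here too, a change in brightness is being assigned to the specific reagents while a bulk component could be responsible. Albumin corresponds to the salt, although its effect runs the other way: it can boost target binders and leave non-binders unchanged. This is known for only one target, and its mechanism is unresolved. Unaltered blocking could nevertheless pass for weakened blocking.

The counterpart of positive tissue is an unrelated displayed binder that recognises another site on the receptor and does not bind albumin. Run it at every albumin concentration, and test both binders with and without antibody. A common rise without antibody indicates a sloping baseline. Calculate percentage blocking only between wells containing equal albumin.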